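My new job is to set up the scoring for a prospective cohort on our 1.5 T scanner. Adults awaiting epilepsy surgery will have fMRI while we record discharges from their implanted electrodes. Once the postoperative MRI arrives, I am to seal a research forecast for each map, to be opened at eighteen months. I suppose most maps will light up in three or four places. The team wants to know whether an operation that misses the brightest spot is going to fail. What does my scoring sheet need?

I should forecast failure only when a confident map has none of its significant clusters resected. If the surgeon misses the brightest spot but takes a weaker cluster, the patient often does well, and calling every miss a failure could make about four in ten of those forecasts wrong. That pattern is known retrospectively in adults at 3 T, and results differ between labs, so our cohort has to check it.

First I need one map of positive responses per discharge type, thresholded at z > 3.1 and cluster P < 0.01. I'll call the peaks of the two strongest clusters z1 and z2. Medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Anything short of medium goes, since unscreened maps forecast failure unreliably. I should budget for losing half.

Then I'll coregister the cavity and tick one of four boxes. A strongest peak inside it is fully concordant. A peak outside but within 2 cm, with its cluster overlapping the cavity, is partially concordant. A spared strongest cluster with another one resected is partially discordant. No cluster resected is fully discordant.

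The two partial boxes, perhaps 40% of what I keep, get separate counts and no forecast. At eighteen months I'll run Fisher's exact test on the two full categories against Engel I–II versus III–IV. I mustn't oversell full concordance, where only about half can be expected to do well.

For our own check, I'll tabulate outcomes for full and partial discordance, counting each patient once and noting resection size. Should the fully discordant patients be scarce or often do well, we won't offer clinical failure predictions.

So the sheet gets four boxes, two of them marked indeterminate, and the forecasts stay out of the clinic until validated.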